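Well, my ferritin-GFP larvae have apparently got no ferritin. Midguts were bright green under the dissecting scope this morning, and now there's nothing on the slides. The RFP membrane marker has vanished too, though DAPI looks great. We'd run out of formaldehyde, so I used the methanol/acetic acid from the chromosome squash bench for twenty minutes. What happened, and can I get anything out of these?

The methanol/acetic acid denatured both GFP and RFP, while DAPI only needs the DNA. Your ferritin is very likely still there.

Fluorescence is unlikely to return, but immunostaining may rescue the slides. Soak off the coverslips in PBS, wash in PBS with 0.1% Triton, and block in 5% serum. Apply polyclonal anti-GFP at about 1:500 overnight at 4°C, then a fluorescent secondary. Try one slide first, ideally beside a GFP-negative gut. Anti-RFP may work too, although lipid extraction will have damaged the membranes.

Next time, fix in 4% formaldehyde in PBS for 20 to 30 minutes. Until that arrives, you can image freshly dissected guts live in PBS.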